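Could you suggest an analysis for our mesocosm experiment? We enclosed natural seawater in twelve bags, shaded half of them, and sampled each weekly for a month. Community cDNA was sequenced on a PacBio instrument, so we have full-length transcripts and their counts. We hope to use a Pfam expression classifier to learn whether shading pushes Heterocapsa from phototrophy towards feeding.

The usual route is to assign transcripts to species using one trusted database, but that lets its gaps masquerade as unexpressed genes. Even a perfect long read misses its bin if nothing in the reference resembles it closely. Controls do not cancel the problem, because shading may induce precisely the genes that are missing. Your treatment effect needs to survive a second database.

1. Take two collections, such as EukProt and PhyloDB. Inspect their Heterocapsa coverage, supplement missing local taxa, and note common source transcriptomes, since these weaken the comparison.
2. Run the same protein search against each separately. Start with best hits above 90% identity, recognising that this threshold has not been validated.
3. Make a Pfam expression profile for every bag, week and database. Select the model's features, enter zero for those absent, and use the scaler from training. Enforce its completeness requirement, for example more than 800 expressed Pfams. Shallow long-read libraries may fail this, and you should check that your expression units suit the model.
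4. Summarise each treatment and week by majority call within each database, keeping individual bags visible.
5. Display the two analyses together, with separate symbols for conflicts and inadequate data. This is the decisive comparison. A shading response found with just one reference is unresolved, and the differing contigs and detected features are where to investigate.
6. Add up transcripts per million by KEGG pathway inside each bin. Follow photosynthesis and carbon fixation against digestion, fatty acid degradation and autophagy. Shaded cells can raise catabolism without eating.
7. Test matching calls against those trends and the organism's biology. A heterotrophic label alongside active photosynthesis genes leaves mixotrophy open.

Claim a predicted response only if both references and the pathways support it, and measure ingestion to confirm it. The evidence for reference effects is narrow, so your paired analysis must show whether they matter in these bags.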